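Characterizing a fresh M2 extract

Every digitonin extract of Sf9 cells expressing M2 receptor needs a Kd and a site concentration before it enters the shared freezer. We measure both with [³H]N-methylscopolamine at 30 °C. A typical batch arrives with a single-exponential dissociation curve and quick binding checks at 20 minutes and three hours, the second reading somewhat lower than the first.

The lower second reading matters, because simple association cannot produce a fall. These extracts overshoot, apparently as sites slowly relax to lower affinity. Five dissociation half-lives is too short, and shortening the assay to spare the protein inflates binding further.

1. Set up concentrations below, at, and above the expected Kd of 10 nM, because the whole curve must equilibrate.
2. Sample closely for one hour, then at 3, 6, 9, 15, and 21 hours, because the 20-minute peak can pass for equilibrium.
3. Look for constant, nonzero specific binding from 9 hours onward. This favors redistribution, whereas an unending decline points to inactivation.
4. Incubate saturation assays for about 15 hours, provided every trace is flat there, so that the result no longer depends on harvest time.
5. Overlay the time-course endpoints on that saturation curve to confirm consistency.
6. If damage is suspected, add saturating radioligand late, because weakened sites can refill and dead ones cannot.
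7. Name the radioligand on the label, because capacity depends on which one is used.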